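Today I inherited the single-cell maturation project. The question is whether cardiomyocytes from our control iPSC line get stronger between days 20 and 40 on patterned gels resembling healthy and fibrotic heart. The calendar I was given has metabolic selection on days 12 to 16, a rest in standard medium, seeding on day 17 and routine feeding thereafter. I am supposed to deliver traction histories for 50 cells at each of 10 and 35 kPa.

That rest on day 16 puts glucose back, and the calendar never removes it again. It would buy me large, forceful cells at baseline, followed by weakening and earlier deaths, worst on the fibrotic gels. That is a bad trade when my question concerns day 40.

I will drop the rest and keep using the selection medium throughout: RPMI 1640 without glucose, with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate. The cells can be seeded in it too, with 24 hours of 5 µM Y-27632 and 5% KnockOut Serum Replacement. Then I feed every 48 hours.

With perhaps a third lasting, I need about 150 saved positions on soft gels. At days 20, 30 and 40 I will confirm 1 Hz capture, normalize each cell to its first recording and take geometric means. I must show retention too, or disappearing weak cells could pass for maturation.

The evidence is modest and other groups' findings are mixed, so my first batch will compare both media on both gels to day 40. That also tells me how many stiff-gel cells to mark.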